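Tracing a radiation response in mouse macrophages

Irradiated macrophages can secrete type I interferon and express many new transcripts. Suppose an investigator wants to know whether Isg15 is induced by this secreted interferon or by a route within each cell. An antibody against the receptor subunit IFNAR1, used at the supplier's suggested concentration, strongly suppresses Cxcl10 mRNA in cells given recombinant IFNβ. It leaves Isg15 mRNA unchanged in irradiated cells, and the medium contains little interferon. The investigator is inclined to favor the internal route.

These observations fit either route. Targets of a single receptor may reach their plateaus at widely separated ligand concentrations. If a gene saturates at one hundredth of the available ligand, removing 99% of that activity still leaves it fully induced, although a less sensitive gene falls steeply. Scant secretion may likewise be enough. The antibody dose must therefore be set using Isg15.

First, titrate IFNβ and measure both transcripts at the intended harvest time. Extend the dilutions until Isg15 is indistinguishable from untreated cells. Relative sensitivities cannot safely be borrowed from another cell type.

Second, estimate the inhibition required. For a competitive blocker at concentration B with dissociation constant K, ligand at concentration L behaves like L/(1 + B/K). This value must lie near the foot of the Isg15 curve. Antibodies need not follow simple competition, so also find the IFNβ dose that, given alone, matches the inhibited Cxcl10 level. The Isg15 response at that dose shows what the remaining signal can do.

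Third, and most importantly, titrate the antibody against enough IFNβ to induce Isg15 fully and cover plausible endogenous exposure. Select a nontoxic concentration that returns Isg15 almost to baseline.

Fourth, compare untreated, irradiated and IFNβ-treated cells, each with blocking or isotype control antibody. If the IFNβ control is absent or its Isg15 response persists, state that sufficient blockade was not established and a role for interferon remains possible.

Fifth, knock down the candidate interferon and assay its protein in both lysate and medium. Partial depletion may also leave Isg15 saturated. If knockdown reduces induction and the antibody does not, consider incomplete blockade, action inside the cell, or off-target effects.

A radiation response that survives verified blockade of Isg15 induction by IFNβ supports independence from this receptor under the conditions tested.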